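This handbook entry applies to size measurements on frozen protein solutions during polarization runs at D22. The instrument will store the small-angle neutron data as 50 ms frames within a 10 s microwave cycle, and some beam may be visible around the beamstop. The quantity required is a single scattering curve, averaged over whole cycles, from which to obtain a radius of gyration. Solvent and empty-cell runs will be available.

Use ordinary background subtraction for this curve.

1. Sum all frames from complete cycles. The detector's periodic modulation, nearly 0.1% in leaked beam, calls for a cycled blank when weak changes within a cycle are sought. Over whole cycles it averages out.
2. Mask the beamstop and leaked beam, because those pixels do not represent sample scattering.
3. Normalize for incident flux, transmission and thickness, so that the runs share a scale.
4. Subtract cell and solvent scattering to isolate the protein, then fit the radius of gyration to the radial average as usual.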